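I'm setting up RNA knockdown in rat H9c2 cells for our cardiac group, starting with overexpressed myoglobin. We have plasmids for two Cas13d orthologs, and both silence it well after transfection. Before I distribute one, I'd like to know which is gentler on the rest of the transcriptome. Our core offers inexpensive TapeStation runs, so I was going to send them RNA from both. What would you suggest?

Measure how much untargeted fluorescent reporter each enzyme loses when given the myoglobin guide. Use identical reporter backbones and triplicate wells. At 48 hours, subtract background and divide targeting fluorescence by the same enzyme's non-targeting fluorescence. With knockdown comparable, distribute the enzyme scoring nearest one.

Don't let TapeStation traces disqualify either candidate. A cleaner ortholog can fragment rRNA, while one that disrupts hundreds of genes leaves it whole. Reporter loss follows RNA-seq better, although the evidence is limited and comes from human and mouse cells, so confirm by sequencing your rat cells.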